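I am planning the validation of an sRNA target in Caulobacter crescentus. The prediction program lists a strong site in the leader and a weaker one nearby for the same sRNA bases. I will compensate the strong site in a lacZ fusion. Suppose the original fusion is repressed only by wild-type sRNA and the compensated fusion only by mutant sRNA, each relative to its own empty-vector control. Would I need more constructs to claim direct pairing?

No, those constructs would be enough. A second match matters when the mutant sRNA accumulates but fails to repress the compensated reporter. That happens with one overexpressed OxyS mutant in E. coli, where the nusG reporter needs changes at two sites. In the outcome you describe, one repair already restores repression by the mutant and removes repression by wild-type. That clean reversal establishes pairing regardless of what else the program lists, so there is no failed rescue to explain. Report the switch as evidence of direct pairing and skip the extra cloning.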